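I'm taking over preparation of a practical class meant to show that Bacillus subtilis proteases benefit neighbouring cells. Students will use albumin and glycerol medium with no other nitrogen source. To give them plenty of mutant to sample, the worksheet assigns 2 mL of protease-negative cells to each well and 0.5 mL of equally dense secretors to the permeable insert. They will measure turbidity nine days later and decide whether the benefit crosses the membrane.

The convenient sampling layout could leave the whole class with clear wells. Multiplying density by volume gives four mutants for every secretor, and on albumin that proportion can stall the secretors along with the mutants. Students would probably conclude that nothing useful crosses.

Secretors belong in the large compartment, which reverses the proportion to one mutant in five cells. I'll use the format known to give good growth of both: 1 mL of secretors below, 250 μL of equally dense mutant above, and nine days standing at 30°C. I won't promise that the yield will equal that of secretors alone.

Experience with such mixtures varies from lab to lab, which calls for a rehearsal. Keeping the secretors fixed, I'll replicate mutant shares of 0, 20, 50 and 80% on rich and sparse albumin, with glutamate controls. I'll read them until they level off and hold clear wells much longer, as a stall might be either delay or lasting loss.

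The worksheet will put secretors in the well, and students will take smaller mutant samples.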